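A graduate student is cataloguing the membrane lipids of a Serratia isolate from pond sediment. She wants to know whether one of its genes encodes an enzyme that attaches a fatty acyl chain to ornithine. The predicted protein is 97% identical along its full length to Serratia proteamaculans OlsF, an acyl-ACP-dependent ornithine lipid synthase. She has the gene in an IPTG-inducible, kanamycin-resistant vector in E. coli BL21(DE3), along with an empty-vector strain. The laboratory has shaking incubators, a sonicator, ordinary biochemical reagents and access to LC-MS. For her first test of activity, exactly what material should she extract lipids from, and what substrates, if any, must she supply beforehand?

At 97% identity over the full length, her protein very probably does what OlsF does, so the main issue is whether the host can feed it. The acyl donor is acyl-ACP, which growing E. coli makes continuously for its own membranes, including the 3-hydroxy species needed for the first acylation. Sonicating the cells would dilute that pool and interrupt its regeneration, and free fatty acids or acyl-CoA would not be dependable replacements.

Ornithine is also already there, as an intermediate of arginine biosynthesis. Rich medium represses that pathway and could lower the yield, but LC-MS needs little product, and the lipid should accumulate in membranes over hours. That is too weak a reason to supplement a first test. Nor should she need a partner enzyme, since OlsF carries out both the N-acylation and the subsequent O-acylation. This does mean that the expected product is mainly diacylated ornithine lipid, with perhaps little of the lyso intermediate.

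The host has no established ornithine lipid pathway to confuse the result, and any effects of kanamycin, IPTG or the vector backbone are shared by her control. Phosphate limitation can govern production in native organisms, but her inducible promoter bypasses that transcriptional control. Some overexpressed protein may aggregate, although a modest active fraction should suffice. Finally, host phospholipids will dominate the extract, but chromatography, precursor mass and the ornithine-derived fragment at m/z 115 should distinguish the product.

She should extract lipids from whole, IPTG-induced cells and supply no substrates. Grow the expression and empty-vector strains identically in LB with kanamycin, induce at mid-log phase, and pellet after about four hours at 30°C. Perform Bligh–Dyer extraction on the pellets and use positive-mode LC-MS/MS to look for ornithine lipids specific to the expression strain. I think this is very likely to work.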